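A virologist would naturally assume that an HIV integrase mutant which folds and catalyses normally, but cannot bind RNA, has one defect. Yet the same residues also bind the host protein INI1, so RNA receives more credit than the evidence allows. Reassuring checks say nothing about a neighbouring function that goes unmeasured.

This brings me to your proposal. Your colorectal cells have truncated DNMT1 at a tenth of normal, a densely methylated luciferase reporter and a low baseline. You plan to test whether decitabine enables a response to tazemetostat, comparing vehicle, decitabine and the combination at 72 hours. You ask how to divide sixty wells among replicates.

You too are trusting an altered protein because the functions you checked look sound, when others may have gone with the missing parts. Your methylation and low baseline are the virologist's folding and catalysis. Your INI1 is DNMT1's recruitment of histone-modifying repressors, which is probably deficient. With those three groups, you would credit decitabine with enabling a response that tazemetostat can produce unaided.

Silencing in this hypomorph is weakened even though methylation remains. An EZH2 inhibitor alone can raise the reporter roughly tenfold or more without demethylating it. Add a group given only 1 µM tazemetostat, and repeat all four groups in parental cells, where that response should be much smaller. Seven wells per group leaves four for blanks. Normalise to each line's vehicle, repeat on separate days, and bisulfite-sequence matching cultures before attributing any gain to demethylation.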